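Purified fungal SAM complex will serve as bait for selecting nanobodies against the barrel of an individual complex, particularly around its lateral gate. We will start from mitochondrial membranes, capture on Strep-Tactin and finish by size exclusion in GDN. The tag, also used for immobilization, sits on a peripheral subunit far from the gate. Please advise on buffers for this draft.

Comments: A tag that hides the epitope is the customary concern, but yours is well out of the way. Consider instead that the target is a surface built to bind other proteins, and will be dispersed among many copies of itself. Without a membrane to orient them, such surfaces may capture one another.

Extracted SAM can form upside-down pairs joined at the barrel edge strands, with both gates open. That puts a second complex exactly where you want nanobodies to bind. The selection could miss gate binders, or reward those that recognize an artificial junction.

Arginine, supplied from solubilization through elution, enriches single SAM complexes, probably by loosening nonspecific associations. Proceed in the cold:

1. Suspend membranes in 100 mM Tris-HCl, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine, adjusted afterwards to pH 8.0.
2. Add GDN to 2% and extract overnight.
3. Clarify and capture. Keep 200 mM arginine and 0.02% GDN in the wash and the desthiobiotin elution.
4. Leave arginine out of size exclusion.
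5. Since conversion is incomplete, compare the finished bait with an untreated preparation by blue-native PAGE, and begin selection once single complexes predominate.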